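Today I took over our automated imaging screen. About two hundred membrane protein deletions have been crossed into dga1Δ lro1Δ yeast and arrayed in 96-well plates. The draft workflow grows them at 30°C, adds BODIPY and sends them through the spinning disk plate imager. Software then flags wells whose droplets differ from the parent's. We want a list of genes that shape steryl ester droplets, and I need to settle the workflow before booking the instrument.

Images reveal an assembly defect poorly when cells have little lipid to package. With steryl esters alone, yeast at 30°C carry a few small droplets or none, and even a seipin knockout might slip under my hit threshold. Collecting more fields would leave that difference just as faint.

The incubator setting is therefore my main edit: 37°C for 24 hours, starting from OD600 0.1 in synthetic medium with 2% glucose and no inositol. The cells will store more steryl ester, and the share with three or more droplets should roughly double.

Every plate gets parent and sei1Δ wells. Aeration differs in plates, so I will pilot those two at both temperatures, looking for extra droplets in the parent and a mix of minute and oversized ones in the knockout. Scoring must use counts and the spread of sizes. Wells that die or never reach stationary phase get set aside.

I cannot assume every gene responds as seipin does. Heat also remodels membrane lipids, so I will recheck hits without it, inducing ARE1 with galactose in cells lacking all four neutral lipid acyltransferases.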